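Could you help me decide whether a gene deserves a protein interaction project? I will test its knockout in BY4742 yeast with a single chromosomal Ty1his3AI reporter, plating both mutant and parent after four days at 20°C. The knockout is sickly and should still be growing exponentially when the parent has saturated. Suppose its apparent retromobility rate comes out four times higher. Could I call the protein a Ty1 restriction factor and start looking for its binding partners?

Repeat the comparison with both strains in mid-exponential phase before committing to the interaction work. Your schedule compares a growing mutant with a stationary parent. In this background, the apparent rate can be about sixfold lower in early stationary phase, so a fourfold difference could appear even if the protein does nothing to Ty1.

Start replicate cultures of each strain at 5,000 cells/mL in rich medium at 20°C. Sample the parent at roughly two days, and sample the knockout whenever it reaches a similar density. They will then have completed about the same number of doublings. Spread each sample straight onto plates lacking histidine, with dilutions on rich plates for viable counts, and note its phase and doublings.

Reviving the saturated parent overnight at 30°C is no shortcut, since that can reduce its His+ fraction further.

Even the matched values are apparent rates, with no guarantee that they equal the true insertion rates. If the knockout remains clearly higher, pursue it as a candidate restriction factor. If the gap closes, put the binding experiments on hold.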